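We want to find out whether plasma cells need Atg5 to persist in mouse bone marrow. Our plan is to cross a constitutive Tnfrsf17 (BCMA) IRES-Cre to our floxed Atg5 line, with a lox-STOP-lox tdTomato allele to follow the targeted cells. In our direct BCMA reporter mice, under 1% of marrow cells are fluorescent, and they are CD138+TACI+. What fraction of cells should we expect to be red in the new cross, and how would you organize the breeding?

An estimate of under 1% would be too low by roughly a hundredfold or more. Expect essentially all leukocyte lineages to be red, along with organ parenchyma. Tnfrsf17 is briefly transcribed in 4-cell and early 8-cell embryos, and cells that recombine then pass the change to every descendant. Your direct reporter shows only recent expression, so adults carry no trace of that episode.

Treat Atg5 as potentially deleted throughout the body. The evidence rests on one Cre line with a sensitive reporter, and the timing is inferred from separate embryo transcriptomes, so your floxed allele may behave differently.

1. For this or any replacement driver, inspect expression at each stage from oocyte through early post-implantation development. Blastocysts alone would mislead you, because Tnfrsf17 is already off by then.
2. Breed one reporter litter before expanding. Compare blood and liver between Cre carriers and Cre-negative reporter littermates. Broad labeling confined to carriers suggests embryonic activity, while labeled noncarriers suggest parental germline recombination or maternal carryover.
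3. Test non-lymphoid DNA from floxed carriers for Atg5 deletion.
4. For the persistence experiment, consider CreERT2 induced in adults, validated against uninduced controls.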